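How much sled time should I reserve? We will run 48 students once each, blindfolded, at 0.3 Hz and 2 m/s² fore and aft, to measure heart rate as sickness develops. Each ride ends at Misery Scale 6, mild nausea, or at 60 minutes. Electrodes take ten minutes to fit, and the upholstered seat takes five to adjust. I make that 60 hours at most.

Your sum assumes that a ride stopped at a modest score ends uneventfully. Scores that rank severity don't measure time to the next stage, however, and the remaining stages can pass before anyone reacts. For you, those stages end in vomiting on the upholstery, so a long ride could overrun its slot and displace the next student.

On this profile, mild nausea can turn into retching or vomiting within 30 seconds, even after steady ratings. We don't know why, but it happens to roughly a quarter of people tested repeatedly. For one ride each, the tentative range is 6–25%, or three to twelve of your students.

Plan for twelve. If cleaning and recovery take an hour, reserve 72 hours, with the spare time spread across the days. Fit a waterproof seat cover, provide bags, have students report changes instantly, and explain at consent that some will probably vomit.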